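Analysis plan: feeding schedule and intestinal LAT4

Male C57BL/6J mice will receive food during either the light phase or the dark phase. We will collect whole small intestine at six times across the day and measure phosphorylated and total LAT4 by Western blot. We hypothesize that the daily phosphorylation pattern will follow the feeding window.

The outcome requires intact LAT4. In scraped mucosa, this protein can be degraded enough to rule out blot-based phosphorylation measurements. We will therefore allow the extra time and tissue for washed, EDTA-released villi, which give quantifiable blots capable of showing daily changes.

Protease and phosphatase inhibitors will be added at collection and lysis. Each intestine will be opened lengthwise at room temperature and gently cleared of contents and mucus, leaving the mucosa attached. Isolation will then proceed at 0–4°C using PBS without calcium or magnesium.

Pieces of 1–2 cm will receive three washes in 20 mL PBS, each with 10 seconds of vigorous shaking. They will rotate slowly for 30 minutes in PBS containing 2 mM EDTA, which will then be discarded. We will add 20 mL PBS, invert gently five times and collect the supernatant, then repeat with 15 vigorous inversions. Villus-containing fractions will be pelleted for five minutes at 1,500 rpm, resuspended in PBS and pelleted for three minutes at 1,000 rpm.

Villi will be sonicated twice for five seconds in 200 µL of buffer (200 mM mannitol, 80 mM HEPES, 41 mM KOH, pH 7.5). After clearing at 2,000 × g for 15 minutes, the supernatant will be spun for one hour at about 100,000 × g. Membranes will be taken up in 30 µL of the same buffer, snap-frozen and held at −80°C. Before loading, 15 µg protein will stand in reducing Laemmli buffer for 20 minutes at room temperature. Knockout tissue will establish antibody specificity.

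Each mouse will contribute one value, calculated as (phosphorylated LAT4/actin)/(total LAT4/actin). We will model these values by feeding schedule, collection time and their interaction, and judge the hypothesis by whether the peak in the villus samples shifts with the feeding window.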